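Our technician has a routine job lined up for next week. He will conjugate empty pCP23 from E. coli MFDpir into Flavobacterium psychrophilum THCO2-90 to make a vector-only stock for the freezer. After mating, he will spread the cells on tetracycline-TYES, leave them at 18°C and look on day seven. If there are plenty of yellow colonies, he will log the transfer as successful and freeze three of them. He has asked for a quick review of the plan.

This recipient can form hundreds of colonies on tetracycline-TYES within seven days without receiving any plasmid. A crowded plate therefore would not establish success, and all three frozen stocks could lack the vector.

He should substitute a gentamicin marker for the tetQ coding sequence and select on 10 µg/mL gentamicin. That removes most of the background and brings up genuine transconjugants in around three to four days. A parallel mating with plasmid-free MFDpir, spread just as densely, should give nothing. He should freeze three gentamicin-selected clones once extraction has shown the plasmid in each.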